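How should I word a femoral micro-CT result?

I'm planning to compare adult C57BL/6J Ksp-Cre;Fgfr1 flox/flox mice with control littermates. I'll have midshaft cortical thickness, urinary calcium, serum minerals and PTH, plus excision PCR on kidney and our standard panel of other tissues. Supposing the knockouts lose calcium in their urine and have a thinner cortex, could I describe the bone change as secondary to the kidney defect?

Yes, that is a reasonable reading for your cross.

The case that calls for more caution is Fgfr1 deleted with the proximal tubule driver γGT-Cre. In one such line, long bone tests negative for excision while spine gives a signal, though very little evidence supports that signal. Those knockouts are small and frequently have curly tails and wedged or fused vertebrae, for reasons nobody has established. This is why skeletal work on kidney knockouts should include a separate spinal PCR sample, tail inspection and radiographs. A positive or malformed spine leaves body length and whole-body density potentially confounded.

You are using Ksp-Cre, which acts in the distal tubule. With floxed Fgfr1 it gives no detectable excision across a broad panel of other tissues, and the spine and tail are normal. Calcium wasting and a thinner femoral cortex are recognized features of that combination. The warning signs of the other cross are absent, so the ordinary workflow applies.

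1. Confirm excision in kidney and run your tissue panel alongside Cre-negative controls. Cre-positive flox/+ animals are the right ones for this, since an inherited excised allele would turn up everywhere.
2. Record tail and spine form by genotype as part of routine skeletal phenotyping. You can expect both to be normal.
3. Measure the cortex at the same femoral site in animals matched for age and sex, and present it as a limb measurement.
4. Put urinary calcium, serum minerals and PTH next to the bone data, so that readers can see the renal defect.
5. Name the tissues you tested. If spine isn't among them, say that your panel does not exclude deletion there.

You have no reason to hold the paper for a second driver. If the results come out as you suppose, write that the cortical thinning is consistent with a secondary effect of renal calcium loss.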